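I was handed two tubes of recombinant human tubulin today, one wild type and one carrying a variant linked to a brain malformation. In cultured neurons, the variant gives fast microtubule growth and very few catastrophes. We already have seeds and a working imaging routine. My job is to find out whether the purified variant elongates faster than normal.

My first impulse is to swap the variant into our usual recipe. But those neurons hint that it assembles unusually readily. At our usual loading, it might nucleate everywhere or aggregate, and I could mistake bare seeds for dead protein. I may need much less of it, even so little that wild type would do nothing.

I'll begin by finding where our wild type starts to extend seeds and choosing three concentrations that grow cleanly. Yeast values won't transfer to human protein.

Then I'll take the pure variant down from that range, perhaps to a half, a third, a fifth and a tenth of the lowest value. This deserves my protein first, because success gives me the variant's own kinetics. If I find clean growth, I'll record several concentrations around it.

What if the two proteins never grow at the same concentration? I can still fit speed against total concentration, v = kC − b, and compare the slopes, which reflect apparent on-rates. Where they do overlap, I'll compare speeds too. I won't choose loadings from b/k, since that extrapolated critical concentration can sit far below anything usable.

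If every dilution fails, I'll mix variant and wild type equally and run pure wild type alongside at identical totals. I need totals at which wild type grows, but whose halves are too low for it. I'll verify that with wild type alone at half the highest total. An inert variant would leave the mixtures as bare as that control, so growth would show that it participates. Mixing rests on a single yeast mutant, so I need that control to trust it here. The rates would describe only the mixture, as I can't assume linear scaling.

Spare chambers go to independent repeats. If the mixtures fail too, I could try a smaller variant share, though that is untested, and spin down a warmed sample to look for polymer or aggregates.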